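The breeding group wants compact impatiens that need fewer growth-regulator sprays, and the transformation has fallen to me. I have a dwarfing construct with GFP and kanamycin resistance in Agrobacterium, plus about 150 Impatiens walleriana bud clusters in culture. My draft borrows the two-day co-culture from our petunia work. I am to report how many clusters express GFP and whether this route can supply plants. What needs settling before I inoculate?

The petunia timing has to go. Bud clusters of this impatiens give no GFP expression after a day or two with Agrobacterium, so I could spend all my material and wrongly report that the route fails. With six or seven days, roughly 30% express it. Three or five days appears to yield only a few fluorescent shoots, so I won't split the difference.

My practical concern is keeping the tissue alive that long. After the 30-minute immersion, I'll pipette away the bacteria and set the clusters on filter paper with 40 µL of inoculation medium in a 100 mm dish, with no agar. They will sit in the dark at 24°C, and I'll look for drying and overgrowth.

Selection follows on shoot induction medium with carbenicillin at 250 mg/L and kanamycin at 50 mg/L. I'll elongate and root the fluorescent shoots under selection. My report must keep expression separate from integration: from 150 clusters I might expect around 45 to fluoresce, but only about 15 independent plants confirmed by Southern blot.

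I am rewriting the draft with a six-day co-culture.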